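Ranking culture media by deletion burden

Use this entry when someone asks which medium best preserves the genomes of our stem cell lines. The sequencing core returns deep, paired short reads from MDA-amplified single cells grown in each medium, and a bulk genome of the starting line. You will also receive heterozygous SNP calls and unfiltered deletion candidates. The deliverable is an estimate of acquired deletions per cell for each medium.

1. Rescore breakpoint reads against the consensus of their clipped sequence, because the aligner overlooks some support.

2. Assign candidates with two or more supporting reads to the better-supported SNP allele. **Accept one non-supporting read on that allele, but no supporting read on the other.** Mapping and clipping mistakes disguise deletion reads as reference, and accepting none sacrifices nearly a third of genuine deletions.

3. Remove candidates present or unassessable in bulk, since they may predate the experiment.

4. Calibrate every cell, because step 2 lets more artifacts through. Divide candidates having c supporting reads by positions having c phaseable reads. Fit k1 + k2·exp(−k3(c−2)), keeping parameters nonnegative. Keep calls from the first count at which the exponential, summed upward, is below a tenth of the summed rate. Omit cells that show no decay or cannot be fitted.

5. Compare media using genome-scaled k1, because raw counts depend on how much is phaseable.

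6. Whenever depth or chemistry changes, compare recovery of phaseable germline heterozygous deletions with zero and one violation permitted. The allowance rests mainly on deletions under 100 bp at around 45×.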